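## Extraction hides tau changes in neighbouring neurons

In fibril-seeded cultures of P301S transgenic mouse neurons, few cells form somatic inclusions, yet network activity changes, and diffuse and punctate AT8 (phospho-tau) staining appears throughout. Detergent extraction removes this staining but leaves inclusions. If you treat inclusion-negative neighbours as healthy controls, you may compare two affected groups and underestimate a functional difference.

The staining may be early tau pathology, or secondary phosphorylation caused by stress or altered activity. Whether it impairs the cells carrying it isn't established.

The extraction effect is known from one transgenic system: cortical cultures given 10 nM K18-P301L fibrils on days 3 and 6 and examined on day 13. Diffuse staining also appears in seeded P301S slices and brains.

Results differ between labs, for unknown reasons. With viral tau overexpression, cultures and slices can show diffuse phospho-tau without seeding, and seeding does not always alter network activity. Check both staining and function in your system.

## Stain without extraction

1. Fix in 4% paraformaldehyde without detergent, permeabilise afterwards, and stain for AT8 and a neuronal marker. This shows soluble and aggregated tau together, so extract sister coverslips to confirm insoluble aggregates.
2. Image somata and neurites with identical, sensitive settings across conditions. Weak axonal AT8 can occur without seeding.
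3. Measure function in seeded and unseeded cultures of both mutant-tau and non-transgenic neurons. Unseeded mutant-tau cultures are a workable reference, though they aren't shown to be better than neighbours and cannot establish cell autonomy.

## Pilot AT8 before classifying recorded cells

Stain replicate seeded and unseeded tau-expressing cultures with and without extraction. Confirm that seeding produced AT8-positive inclusions, then measure AT8 blind in inclusion-negative neurons. This shows whether extraction hides a seed-induced signal, but not what causes it.

- If seeding raises unextracted AT8 beyond the scatter between replicates, classify without extraction.
- If it is similarly high or low in both, score only inclusions, using the antibody MC1, the dye pFTAA or extraction, and omit the diffuse class. Neighbours may still be affected.

## Decide which neurons count as controls

If seeding raises AT8 in neighbours, first try scoring three classes blind to function: inclusion-bearing, diffuse or punctate only, and within baseline. Start with thresholds at the 95th to 99th percentile of identically processed, unseeded tau-expressing neurons, then compare function. This scheme is unvalidated.

Extraction remains appropriate for measuring insoluble aggregation, or for confirming seeding before comparing whole cultures.

Whichever stain you use, treat neighbours as unaffected controls only if their staining and function match unseeded tau-expressing neurons. If they differ, or too few qualify, use the unseeded cultures as your reference.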